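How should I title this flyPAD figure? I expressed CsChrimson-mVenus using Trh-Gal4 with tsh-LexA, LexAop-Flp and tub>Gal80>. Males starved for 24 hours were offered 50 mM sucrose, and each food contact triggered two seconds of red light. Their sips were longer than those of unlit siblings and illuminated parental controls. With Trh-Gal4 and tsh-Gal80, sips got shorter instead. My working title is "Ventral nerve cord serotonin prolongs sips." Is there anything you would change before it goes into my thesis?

I would change the anatomical claim. Your flip-out removes most brain expression, but a few lateral subesophageal (SEL) and posterior lateral protocerebral (PLP) neurons can remain. The SEL cells sit where known sugar-responsive neurons do, which matters in a sucrose assay. Their identity rests on position alone, and whether they promote feeding is untested.

The opposite result with tsh-Gal80 cannot settle the location. Your two genotypes may share brain cells, and a small brain subset can act oppositely to the whole population.

Dissect several males of the exact behavioral genotype, stain for mVenus and serotonin, and count labeled SEL and PLP cells. Assume they are included until you show otherwise. If you find them, use this title: "Activating Trh/tsh neurons, comprising nerve cord cells and a few SEL and PLP cells, lengthens sips in starved males."

To narrow it down, activate SEL neurons with a selective driver, or eliminate the remaining brain expression and repeat the assay. Credit the cord only if sips still lengthen in flies with verifiably unlabeled brains.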